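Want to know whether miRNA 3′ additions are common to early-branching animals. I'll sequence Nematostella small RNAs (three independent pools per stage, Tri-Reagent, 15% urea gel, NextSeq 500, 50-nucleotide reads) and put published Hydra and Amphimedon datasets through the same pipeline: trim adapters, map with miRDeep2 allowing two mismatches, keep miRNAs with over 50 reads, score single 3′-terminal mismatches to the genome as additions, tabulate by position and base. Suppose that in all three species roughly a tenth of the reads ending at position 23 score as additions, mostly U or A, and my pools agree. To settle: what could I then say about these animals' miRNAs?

A terminal mismatch could be a sequencing error or a leftover adapter base. However, miscalls at cycle 23 typically run at roughly 1% or less, far below a tenth. Faulty trimming would tend to leave a base dictated by each adapter, and would be unlikely to give the same U and A preference in independently prepared datasets. Mismatch rates at internal positions provide the background for comparison.

Strain polymorphisms or reads assigned to the wrong paralogue could also mimic additions. These would affect particular miRNAs and have no reason to favour the last base, so they would matter only if a few abundant sequences supplied most of the signal. That is unlikely in all three species, whereas U and A are just what known terminal nucleotidyltransferases add.

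The result would therefore support the conclusion that miRNAs in these two cnidarians and this sponge receive untemplated 3′ additions, mainly uridylation and adenylation, consistent with an ancient, widespread process. The tenth applies to reads ending at position 23, rather than to all miRNA molecules, and misses additions that happen to match the genome. Differences in library preparation limit fine comparisons of rates between species, and the responsible enzymes and functions would remain open.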